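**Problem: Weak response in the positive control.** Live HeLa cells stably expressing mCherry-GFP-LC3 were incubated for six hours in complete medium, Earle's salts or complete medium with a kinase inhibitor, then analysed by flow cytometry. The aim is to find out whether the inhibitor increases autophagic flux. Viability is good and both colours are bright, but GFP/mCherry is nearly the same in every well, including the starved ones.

Within six hours, mCherry can fall almost as far as GFP. Lysosomes first quench GFP and then digest the reporter, so dividing one colour by the other can cancel real flux.

**Remedy**

1. Repeat every treatment in parallel on cells expressing mCherry-GFP without LC3. Nonspecific shifts of several percent matter when the real effect may be only a fifth of the signal.
2. For each line and colour, calculate F = treated median / same-plate vehicle median.
3. Calculate R = F(LC3 line) / F(control line).
4. Report two scores: autolysosome formation = 1 − R(GFP), and degradation = 1 − R(mCherry).
5. Set thresholds from vehicle variation in at least three independent experiments.

Two positive scores above threshold support complete flux. GFP loss alone suggests that degradation is lagging, and negative scores indicate inhibition.

**Verification**

Results differ between laboratories, so run a starvation time course to see when each colour falls in your line. Bafilomycin A1 should largely prevent both losses, whereas brief proteasome inhibition should not. Confirm the inhibitor's effect by LC3 immunoblotting with and without bafilomycin.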